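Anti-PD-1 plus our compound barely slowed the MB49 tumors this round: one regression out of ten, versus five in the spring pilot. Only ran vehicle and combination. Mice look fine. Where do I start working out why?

Start by comparing the two rounds' individual growth curves and tumor sizes at first dose. My best bet is that these tumors were larger or faster growing when treatment began, which can sharply reduce the response to anti-PD-1. Also, five of ten versus one of ten is compatible with chance (two-sided Fisher's p is about 0.14), so the pilot may have been optimistic. The loss of growth delay is the more useful comparison.

If the vehicle curves changed, look at the cells and mice: passage, mycoplasma status, inoculum, supplier, age and especially sex. MB49 is male derived and can be more immunogenic in females. Thaw a vial from close to the pilot passage and match the original animals.

If vehicle growth and starting sizes match, suspect the treatments. Check the compound's lot, salt correction, formulation and time stored in vehicle, and have leftover dosing material tested by LC-MS. Healthy mice tell you nothing about adequate exposure. For the antibody, check clone, lot, storage and actual doses given. Any banked tumors may let you test target engagement now.

This round can't tell you which agent underperformed, so repeat with vehicle plus isotype, each single agent and the combination, at about ten mice per arm. Randomize at the pilot's starting size, typically 50 to 100 cubic millimeters, and match its schedule. A usual anti-PD-1 regimen is 200 micrograms intraperitoneally every three to four days. Prepare the compound fresh, and add three satellite mice each for drug and vehicle to measure exposure and target engagement.

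Poor exposure sends you back to formulation. Good engagement with no response in any arm points toward the antibody or model, and a fresh antibody lot in a model that responds in your hands will separate those. If anti-PD-1 works but the compound adds nothing, the pilot may mostly have reflected the antibody.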